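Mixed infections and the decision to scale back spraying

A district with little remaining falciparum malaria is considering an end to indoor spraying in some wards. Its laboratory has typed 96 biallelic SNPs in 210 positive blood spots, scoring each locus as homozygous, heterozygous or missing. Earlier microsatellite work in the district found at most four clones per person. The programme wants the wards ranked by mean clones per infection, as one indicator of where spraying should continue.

Estimate clone numbers with THE REAL McCOIL's categorical method, setting maxCOI to 4, the locally supported maximum, and the starting value M0 within it. A generous cap can give single-clone samples estimates in the teens despite no heterozygous calls, particularly when many calls are missing or minor-allele. One such sample adds about half a clone to the mean of a 30-sample ward, which can reorder the ranking. The evidence comes from simulations, so rerun with other caps before ranking wards, and accept higher estimates only where heterozygosity supports them.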